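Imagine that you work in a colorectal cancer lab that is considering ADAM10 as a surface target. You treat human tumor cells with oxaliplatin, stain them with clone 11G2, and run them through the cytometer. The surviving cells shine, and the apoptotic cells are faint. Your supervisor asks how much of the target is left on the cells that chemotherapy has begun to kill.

Each dot on that plot gets its brightness from antibodies docking on one small patch of protein. For 11G2, the patch lies in ADAM10's disintegrin domain. Now, a dying cell exposes phosphatidylserine, and simplified simulations suggest that this lipid tugs the domain down until the antibody no longer fits. The mechanism is unproven, but apoptotic T cells can go almost dark with 11G2 while shedding more through ADAM10. Your tumor cells might do the same, and no calibration bead would tell you.

So, above all, measure the protein another way. Sort intact cells into those that bind annexin V and those that don't, and check caspases in a little of each. Put equal numbers on ice with a biotin reagent that cannot cross membranes. Quench it, lyse the cells, capture with streptavidin and blot for mature ADAM10. You denature the sample, so the protein's former posture no longer matters. Bring along a no-biotin control and a cytosolic-protein control.

To return to the cytometer, find an antibody to another outside epitope and prove it against your blot and knockout cells. Stain cold, unfixed cells with fixable viability dye, either antibody, and annexin V in calcium buffer. Skip annexin in one tube to see whether it interferes. Only then do you fix, permeabilize and stain active caspase-3.

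Keep the dye-excluding events. For each antibody, divide apoptotic signal by live signal, after subtracting each population's own background. If both ratios sink together, the loss is probably real. If 11G2 sinks much further, suspect a hidden epitope.

Three checks remain. For cleavage, keep 10 µM marimastat present from 40 minutes before treatment and see whether staining survives. For internalization, image tagged ADAM10. For activity, which is a separate question, measure release of an expressed substrate, such as CD43 if present, with and without GI254023X.

And today? Tell your supervisor that you measured 11G2 epitope accessibility, and that the amount remains unknown.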